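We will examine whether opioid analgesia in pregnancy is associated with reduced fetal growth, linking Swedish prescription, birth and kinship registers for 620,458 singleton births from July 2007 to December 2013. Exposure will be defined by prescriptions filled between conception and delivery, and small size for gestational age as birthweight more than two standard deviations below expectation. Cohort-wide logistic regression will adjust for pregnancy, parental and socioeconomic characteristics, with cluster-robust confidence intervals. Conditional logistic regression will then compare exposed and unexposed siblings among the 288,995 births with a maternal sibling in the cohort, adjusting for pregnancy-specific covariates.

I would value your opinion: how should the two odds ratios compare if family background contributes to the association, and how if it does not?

I picture a fetus growing week by week, meeting opioid across the placenta, often for just a few days. Its mother's genes, build and lasting circumstances act throughout, and its unexposed sibling experiences much the same background. Comparing them removes those shared influences while preserving any drug effect.

Could selecting siblings weaken the association by itself? The fetus cannot sense whether a sibling falls within the study dates, so its susceptibility would have to differ through something like maternal age or parity. With nearly 47% of births retained, and pregnancy characteristics adjusted for, I doubt that difference would be large enough. Refitting the cohort model in those 288,995 births would check it directly.

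I also notice that only families discordant for both exposure and small size directly drive the sibling estimate. Its interval will be considerably wider, so I would read little into a slight shift.

If family background inflates the association, I expect the sibling odds ratio to fall below the cohort estimate, reaching about 1 if background explains everything. If it does not contribute, the two should agree within their uncertainty. That agreement would fit either a drug effect or something specific to that pregnancy, such as the painful condition being treated.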